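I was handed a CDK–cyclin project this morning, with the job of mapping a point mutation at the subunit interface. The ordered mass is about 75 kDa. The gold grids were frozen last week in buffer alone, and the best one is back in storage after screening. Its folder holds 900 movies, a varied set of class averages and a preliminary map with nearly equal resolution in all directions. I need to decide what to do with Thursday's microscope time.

A hasty verdict would condemn this grid just because it holds a small kinase–cyclin complex in plain buffer, and I would spend protein replacing a good sample.

I know where that worry comes from. These particles can present a single face to the beam, probably by sticking to the air–water interface. When they do, the classes repeat one view and resolution is much worse along one axis. If I saw that, I would make fresh grids with 200 µM lysine-rich additive peptide and compare them with untreated ones, because tilting would fill only part of the gap.

Here, though, the preliminary map is about equally resolved in all directions. That is the 3D check I would demand of any rescued sample, and this one already passes. The varied classes agree with it.

So I will reload the screened grid on Thursday and collect with the stage flat, at 300 kV and our usual exposure. What I need now is enough particles to resolve the substituted side chain, so I will use the whole session for acquisition.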